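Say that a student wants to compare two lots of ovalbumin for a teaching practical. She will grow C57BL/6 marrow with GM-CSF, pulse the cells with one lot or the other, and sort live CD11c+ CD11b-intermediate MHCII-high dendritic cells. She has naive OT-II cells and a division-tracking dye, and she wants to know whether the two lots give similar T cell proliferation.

**1. When does an MHCII-high DC gate give a misleading picture of antigen handling?**

It can mislead when it pools cells with different abilities. In mouse marrow grown with FLT3L, about half of the cDC2 gate can be CD115+ CX3CR1+ DC-lineage precursors. These take up more antigen than cDC2s but prime naive T cells poorly, so bulk measurements can assign their uptake to cDC2s. Sorting CD115− CX3CR1− cells is a workable way to get functional cDC2s from those cultures.

**2. Which detail decides whether her gate needs dividing?**

Her growth factor decides it. She is using GM-CSF, and the CD11c+ CD11b-intermediate MHCII-high gate of such cultures consists almost entirely of mature DCs. Her planned panel already selects the cells she wants, and she can use it as it stands.

**3. How should she run and interpret the comparison?**

She should harvest the culture and divide it into three portions. Two receive 100 µg/mL ovalbumin, one lot each, for 30 minutes at 37°C. The third receives medium alone and shows background proliferation.

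After washing, she blocks Fc receptors for 20 minutes at 4°C and stains for CD11c, CD11b and MHCII for 30 minutes at the same temperature. She adds a viability dye and sorts live CD11c+ CD11b-intermediate MHCII-high single cells, using identical gates for all three portions.

Next, she labels the naive OT-II cells with the tracking dye and plates 25,000 per well. She adds a dilution series of each DC preparation in replicate wells and incubates them for three to five days, harvesting all groups together. She then measures dye dilution in live CD4 T cells and plots proliferation against DC number.

If the two lots give overlapping curves above the medium-only background, she should conclude that they perform similarly in this assay and use either for the practical.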